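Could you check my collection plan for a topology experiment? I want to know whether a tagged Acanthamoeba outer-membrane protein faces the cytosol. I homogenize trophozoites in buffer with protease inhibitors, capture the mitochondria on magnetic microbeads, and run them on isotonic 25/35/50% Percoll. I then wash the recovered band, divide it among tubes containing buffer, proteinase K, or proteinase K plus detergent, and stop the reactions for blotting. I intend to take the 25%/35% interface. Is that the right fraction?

Collect at 25%/35%, as you planned. That is where undigested Acanthamoeba mitochondria normally settle, and microbeads do not change which interface they reach.

The collection point needs rethinking when proteinase K is used before the gradient. Intact mitochondria can then sink to 35%/50%, probably because digestion releases buoyant scraps of other organelles. Your mitochondria first meet the enzyme after you have recovered them, so it cannot affect their banding.

Withdraw about 2 mL through the side of the tube, dilute with 12 mL of isotonic buffer, and pellet at 15,000 g for 10 minutes. Confirm recovery with your routine mitochondrial marker, and make sure the inhibitors are washed out before setting up the three reactions.

On the blot, include an intermembrane-space protein. It should survive protease alone and disappear when detergent is also present. If those controls behave and protease alone removes your tag, the tagged part of the protein is exposed to the cytosol.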